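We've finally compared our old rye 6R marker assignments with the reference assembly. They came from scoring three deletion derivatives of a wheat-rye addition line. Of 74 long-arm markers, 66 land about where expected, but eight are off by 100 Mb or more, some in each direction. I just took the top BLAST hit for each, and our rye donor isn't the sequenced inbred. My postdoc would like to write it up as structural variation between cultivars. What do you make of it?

I wouldn't call it structural variation yet. In a genome as repetitive as rye, eight misplaced top hits out of 74 is unsurprising. I would work through these explanations, likeliest first:

1. The top hit is a paralogue or repeat. List all strong hits, checking that both primers match at the right spacing. A comparable hit in the expected bin removes the conflict.
2. The old assignment is wrong. One failed PCR or a wheat band can shift a marker by a whole bin. Rescore the eight on all three derivatives, the intact addition, the wheat parent and the rye donor, with an internal control.
3. The bins are misleading. Three breakpoints give at most four large bins, so define their order and boundaries using the 66 good markers and count only markers clearly outside them. A derivative may also be rearranged, especially if every conflict traces to that line. Suspect a retained distal fragment if it carries markers that a less deleted line lacks, though that would explain only those you placed too near the centromere.
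4. The assembly is locally wrong. Compare positions in both Lo7 and Weining.

Start with the searches and a plot of bin against position, which should take an afternoon. An inversion spanning a breakpoint could move markers in both directions, but they should form a coherent block. Scattered outliers favour artefacts.

If a block survives, confirm it by FISH or genetic mapping in the donor itself, since rye chromosomes can rearrange in addition lines. Otherwise, report 89% agreement and list any remaining outliers as unresolved.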